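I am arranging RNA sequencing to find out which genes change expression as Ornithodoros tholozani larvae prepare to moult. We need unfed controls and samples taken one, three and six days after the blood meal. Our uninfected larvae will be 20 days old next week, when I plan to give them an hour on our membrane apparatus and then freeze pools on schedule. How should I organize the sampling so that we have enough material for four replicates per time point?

Secure the meal before fixing the sampling dates. Larvae of this species do not readily feed through membranes, probably because they are so small, so your supposedly fed pools could consist largely of hungry ticks.

Bathe them in blood overnight instead. At 20 days, yours fall inside the working range of 14–32 days. Dispense 100 µL of heparinized bovine blood, up to a week old and PCR-negative for Borrelia, into 1.5 mL conical tubes. Drop five larvae into each and hold them in a water bath at 35°C. The following day, aspirate the blood, wash with three changes of phosphate-buffered saline, and dry on tissue. Give each visibly engorged larva its own ventilated tube at 25°C and 80% relative humidity, without light.

Assign only those larvae, at random, to your twelve fed pools, counting time from the wash. Run a few tubes through to moulting beforehand, recording hours, engorgement and deaths. There is no established best duration, and your own yield will tell you how many larvae to start with. Remember that expression differences may reflect warmth and submersion as well as feeding.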